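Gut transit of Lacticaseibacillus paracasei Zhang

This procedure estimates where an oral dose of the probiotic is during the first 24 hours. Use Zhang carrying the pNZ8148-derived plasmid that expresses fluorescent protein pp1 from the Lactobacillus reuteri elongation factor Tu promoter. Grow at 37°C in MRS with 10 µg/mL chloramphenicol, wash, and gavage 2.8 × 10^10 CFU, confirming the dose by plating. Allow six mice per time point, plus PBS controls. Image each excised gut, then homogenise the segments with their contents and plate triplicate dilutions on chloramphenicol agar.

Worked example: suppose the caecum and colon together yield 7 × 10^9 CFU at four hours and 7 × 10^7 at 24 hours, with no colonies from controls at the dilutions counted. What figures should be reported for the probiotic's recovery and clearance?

We are dividing colonies recovered from the gut by colonies in the dose, so let's ask what differs between them. Both come from the same labelled strain, but the gut cells have spent hours without chloramphenicol, and any that lose the plasmid disappear from our count. That error doesn't cancel. However, explaining the fall would require 99% to become plasmid-free within 20 hours. Loss happens at division, and a transiting probiotic probably divides only a few times, so we expect a modest undercount at most.

Could making the fluorescent protein handicap the strain? It might slow growth, but we measure the viable dose after culture, and the first day's movement of such a large bolus depends mainly on gut motility. A modest burden is unlikely to reshape a hundredfold decline. The blank control plates also make resistant residents a negligible contribution at these dilutions.

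We can therefore report caecal plus colonic recovery of 25% of the dose at four hours and 0.25% at 24 hours, as viable, chloramphenicol-resistant Zhang. That is a 99% decline, or two log units, between those times. Clearance here includes both excretion and death, and each recovery figure describes what was present at sampling.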